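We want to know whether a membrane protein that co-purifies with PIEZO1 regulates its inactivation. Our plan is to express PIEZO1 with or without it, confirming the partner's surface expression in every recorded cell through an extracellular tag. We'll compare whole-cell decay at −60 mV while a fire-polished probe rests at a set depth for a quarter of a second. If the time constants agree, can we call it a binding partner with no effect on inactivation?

The usual objection to such a null is that the partner was missing from the recorded cells, and your tag disposes of that. What remains is an assumption that a still instrument delivers a steady stimulus. Living material adjusts to an imposed shape, and as the strain on a sensor is relieved, its signal drops regardless of any built-in shutoff.

Suppose your partner really does hold off inactivation. The cell will still relax around the probe, and PIEZO1 will probably deactivate, so both groups could decay alike. You would have filed a regulator as a bystander. Some laboratories see this kind of masking and others' results are less clear, so test for it in your system.

Matching poke time constants would leave the partner's role open, because they can hide a substantial loss of inactivation. Make cell-attached pressure clamp the main comparison, without waiting for a promising poke result. Run 500 ms suction steps in 5 mmHg increments to about −80 mmHg, with ten seconds for recovery. Fit each group's pressure-response curve, as the partner may shift sensitivity, and average peak over final current at three near-saturating pressures. Because patches adapt as well, compare a rested −60 mmHg peak with one delivered directly after 500 ms at −20 mmHg. Claim no effect only if both ratios match PIEZO1 alone, and specify that the stimulus was stretch.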